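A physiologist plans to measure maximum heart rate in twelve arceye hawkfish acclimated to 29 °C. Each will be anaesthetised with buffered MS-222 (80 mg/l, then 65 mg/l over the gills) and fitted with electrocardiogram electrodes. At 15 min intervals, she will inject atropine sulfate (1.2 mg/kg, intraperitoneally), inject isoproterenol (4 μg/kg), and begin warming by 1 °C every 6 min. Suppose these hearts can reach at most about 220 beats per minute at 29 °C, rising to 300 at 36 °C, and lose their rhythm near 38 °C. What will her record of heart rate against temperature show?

The record should follow the hearts' maximum rate, because atropine removes vagal slowing and isoproterenol stimulates β-adrenergic receptors. It would fall short if these doses acted only partly in hawkfish. However, both are usual doses for this method in fish, the receptors are well conserved, and 15 minutes allows for absorption. Most of the rise generally comes from lifting vagal restraint, so slightly incomplete stimulation would cost few beats.

She should therefore see about 220 beats per minute at 29 °C, climbing by an average of roughly 11 per degree to about 300 at 36 °C. The rate will then probably level off or fall before becoming arrhythmic near 38 °C.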